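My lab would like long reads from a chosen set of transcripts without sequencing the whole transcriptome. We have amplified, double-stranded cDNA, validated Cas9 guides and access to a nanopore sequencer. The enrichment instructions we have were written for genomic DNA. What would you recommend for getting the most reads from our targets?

Add an initial blocking reaction. Genomic instructions rely on dephosphorylation, but short cDNA presents so many 3′ hydroxyls, apparently still ligatable, that unproductive adapters swamp the pores.

Mix 2 µg of cDNA into 50 µL total of transferase buffer with 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂. After two hours at 37 °C, inactivate at 75 °C for 20 minutes and bead-purify. Then follow your instructions, inserting protease digestion and heat inactivation after Cas9 cleavage.

Small panels and chemistries after R9.4.1 remain unproven, so check pore states and yield on one sample first.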